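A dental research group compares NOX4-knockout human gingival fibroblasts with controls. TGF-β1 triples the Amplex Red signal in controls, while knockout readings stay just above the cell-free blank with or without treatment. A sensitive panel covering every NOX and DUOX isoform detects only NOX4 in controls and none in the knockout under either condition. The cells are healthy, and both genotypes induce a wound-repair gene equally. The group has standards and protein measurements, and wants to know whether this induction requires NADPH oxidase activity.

An Amplex Red reading sums the H₂O₂ reaching the medium from every source, without identifying the enzyme that made it. We can therefore write the cellular rate as R = N + A + B, where N comes from NOX4, A from other oxidases and B from the rest of metabolism.

A knockout sets N to zero, leaving A + B. If neither term responds to TGF-β1, the treated-to-vehicle ratio is one, however large their sum. A flat ratio alone therefore cannot establish depletion.

This matters when another oxidase is present. NOX1 can raise basal output in NOX4 knockouts while its expression stays level and the shared subunit p22phox increases. A preserved response is then ambiguous until one has compared absolute rates, measured the partners and transiently silenced NOX1.

In these gingival cells, however, no other isoform is detectable, even after editing and stimulation. Partner subunits cannot make peroxide without a catalytic subunit, so A is effectively zero. The near-blank readings agree, and the ordinary analysis can proceed.

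1. Subtract the cell-free blank from each reading, and use the standards to convert the remainder to an amount of H₂O₂.
2. Calculate R = H₂O₂/(mg protein × hours) for each genotype with vehicle and with TGF-β1.
3. Plot the four rates together with their variation across independent cultures. Readings near the blank, at comparable protein amounts, give low, flat knockout rates.
4. Compare induction of the repair gene between genotypes. Here it is equal despite suppressed output.
5. Report that this gene's induction does not require detectable NADPH oxidase activity under these conditions.

There is no second oxidase to silence, so a double knockdown is unnecessary. Findings on compensation differ among laboratories and may not transfer between tissues, so check the isoforms and absolute rates again before extending the conclusion to other cells.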